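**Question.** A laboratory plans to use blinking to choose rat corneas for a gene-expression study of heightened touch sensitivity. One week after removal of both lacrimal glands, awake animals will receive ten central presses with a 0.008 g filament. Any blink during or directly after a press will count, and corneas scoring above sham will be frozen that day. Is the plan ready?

**Model answer.** Selection rests on a sum across two phases, and a change in one part of a sum can be masked by the rest. A scan of total skull bone, for example, can miss poor healing at one surface because unaffected bone dominates.

Here release blinks can mask a decline in pressure blinks, and even outweigh it. One week after excision, eyes can respond less than sham during pressure while their pooled score is higher. Tissue labelled hypersensitive could therefore come from under-responsive eyes.

The scoring must change first. Film each press, mark contact and lift-off, and classify it as pressure only, release only, both or neither. Select on 100 × (pressure only + both) / valid presses, and record release-only responses separately.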